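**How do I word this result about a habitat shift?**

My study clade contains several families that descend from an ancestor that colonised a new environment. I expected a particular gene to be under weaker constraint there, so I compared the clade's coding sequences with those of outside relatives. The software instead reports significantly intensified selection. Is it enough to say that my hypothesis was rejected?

Your alignment records each family's own history since their common ancestor, and those histories can differ within one environment. Fitting a single K lets one intensified family outweigh another that is significantly relaxed.

Before rejecting anything, rerun RELAX family by family, including internal branches. Specify your outside relatives as reference every time, exclude the other families from both labels, and adjust for multiple comparisons. Matching directions support your summary, whereas opposing directions require separate reporting. Nonsignificant families stay undecided. The frequency of such reversals is not established, so check your own data.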